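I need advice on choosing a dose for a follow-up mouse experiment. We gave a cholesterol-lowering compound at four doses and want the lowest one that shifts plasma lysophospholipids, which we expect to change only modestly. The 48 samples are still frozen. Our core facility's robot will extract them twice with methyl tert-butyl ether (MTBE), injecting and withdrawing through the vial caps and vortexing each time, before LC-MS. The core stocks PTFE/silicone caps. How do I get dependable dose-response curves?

Change the caps before thawing anything. Ask the core for discs made solely of PTFE. In its stock caps, the needle will break up the facing, and MTBE will wash polysiloxanes out of the silicone during mixing. These can suppress lipid signals and obscure a small dose effect, which curve fitting cannot repair. Plain discs should leave around a hundredth of that background or less.

Have the core install a style 5 needle, which is conical with a side port, since blunt ones can cut plugs from the discs. Spike labeled lysophospholipid standards before extraction and randomize doses across short batches. Keep the rack at about 4°C because punctured discs stay open. Retain both extractions, using pure MTBE for the second, as a single pass loses some of your target lipids.

Performance depends on the platform, so rehearse the entire program with blanks and pooled plasma. Check for repeating 74.019 Da spacings, evaporation, recovery, linearity, precision, and carryover. Then fit analyte-to-standard ratios against dose, and choose the lowest dose whose effect is clearly distinguishable from the controls.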